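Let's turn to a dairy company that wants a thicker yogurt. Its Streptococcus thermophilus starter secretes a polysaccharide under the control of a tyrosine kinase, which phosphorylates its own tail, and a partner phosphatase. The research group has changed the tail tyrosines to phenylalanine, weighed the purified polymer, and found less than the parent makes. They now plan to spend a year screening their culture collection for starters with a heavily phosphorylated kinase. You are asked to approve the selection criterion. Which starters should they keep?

The usual reasoning says that phenylalanine cannot be phosphorylated, so less polymer means phosphate is needed. But phenylalanine also lacks the hydroxyl through which an unphosphorylated tail can grip the neighboring subunit. Adding phosphate can break that same grip. Their mutant may therefore behave like the phosphorylated kinase, and they could spend a year selecting the thinnest yogurts.

Before approving anything, ask for three strains with the tail intact. In the first, find the catalytic Walker A lysine by alignment and change it to alanine. Keep the gene, since export may need the protein. In the second, delete the phosphatase. Where a phosphatase has a catalytic cysteine, changing it to serine is an alternative, though the outcomes can differ. In the third, combine the mutations. This strain should match the first if the phosphatase works by undoing the kinase's activity.

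Now measure polymer against the parent, because looking at colonies can miss an increase. If the dead kinase gives more and the phosphatase mutant less, phosphorylation inhibits, and their criterion points the wrong way. The reverse supports their plan. If both give less, cycling may matter, but so may protein loss or poor nucleotide binding.

Blot for the kinase, which can become scarcer even as output rises, and for phosphotyrosine. Confirm inactivation by comparing the double mutant with the phosphatase mutant, since an active phosphatase can erase even the parent's signal.

Only then return to the tail mutant. Call it unphosphorylated in behavior only if it matches the dead kinase. Otherwise, compare oligomer sizes by size-exclusion chromatography with light scattering, including phosphatase-treated wild type, because recombinant kinase can arrive already phosphorylated.

Remember that this reversal is known from one organism and its mechanism is inferred. Other bacteria need kinase activity, and these strains cannot distinguish the tail from other targets. The company must establish the direction in its own starter.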